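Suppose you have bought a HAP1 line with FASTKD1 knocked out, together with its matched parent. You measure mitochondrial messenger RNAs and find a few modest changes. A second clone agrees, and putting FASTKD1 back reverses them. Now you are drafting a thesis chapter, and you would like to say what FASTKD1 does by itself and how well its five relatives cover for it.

Who told you that five relatives were there? Some wild-type HAP1 stocks have no detectable FASTKD2. Delete FASTKD2 in those cells and you remove nothing. Delete FASTKD1 and you have two members missing, so you could underestimate compensation. Your second clone and your rescue cannot warn you, because they share that background.

Other laboratories do see FASTKD2 in HAP1, and we don't know how much its absence matters. So thaw your own parent. Test all six members by RT-PCR and western blot, using both total lysate and enriched mitochondria, with a mitochondrial loading control. Include an expressing line, such as 143B for FASTKD2, so that an empty lane means something.

If FASTKD2 is missing, say so in the chapter. Then restore it in both parent and knockout and compare them again. A smaller knockout effect supports compensation.

Finally, probe the family in your clones. Removing one protein can push another up or down, which could make part of your phenotype indirect. Check that your rescue reverses those shifts too.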